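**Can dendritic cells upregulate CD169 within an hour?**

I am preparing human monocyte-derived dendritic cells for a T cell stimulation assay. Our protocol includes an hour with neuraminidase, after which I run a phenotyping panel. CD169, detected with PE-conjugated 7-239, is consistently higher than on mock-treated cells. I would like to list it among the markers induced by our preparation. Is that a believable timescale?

**Best answer:** What stands out is that you used 7-239 after stripping sialic acids. A cell's own sialic acids can hide Siglec-1 even from this nanomolar antibody, so neuraminidase can brighten staining without adding receptor. Clone 7D2 is much less affected, although both block ligand binding.

Stain mock and treated cells with each clone in separate tubes, subtract background, and divide treated by mock medians. If 7-239 rises while 7D2 barely moves, report greater accessibility. If both climb substantially, check abundance by surface biotinylation and immunoblotting. The evidence comes from one engineered line, so validate this in your dendritic cells.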